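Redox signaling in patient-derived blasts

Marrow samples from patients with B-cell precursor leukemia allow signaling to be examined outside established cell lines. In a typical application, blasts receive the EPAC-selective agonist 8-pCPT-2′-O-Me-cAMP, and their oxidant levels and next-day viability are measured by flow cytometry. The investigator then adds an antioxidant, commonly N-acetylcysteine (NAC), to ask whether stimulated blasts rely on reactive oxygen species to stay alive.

NAC is unsuitable here. With this agonist, as with 8-CPT-cAMP, it can kill leukemic cells through an interaction that appears separate from oxidant removal. The deaths are easily mistaken for a need for oxidants, and testing NAC alone gives no warning.

Begin instead with 100 μM ascorbate for one hour. Because compatibility varies with the agonist, divide the sample among vehicle, ascorbate, agonist and the mixture. Reject any scavenger whose mixture is clearly more lethal than either constituent. Interpret survival only after this check passes and oxidant levels demonstrably fall.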